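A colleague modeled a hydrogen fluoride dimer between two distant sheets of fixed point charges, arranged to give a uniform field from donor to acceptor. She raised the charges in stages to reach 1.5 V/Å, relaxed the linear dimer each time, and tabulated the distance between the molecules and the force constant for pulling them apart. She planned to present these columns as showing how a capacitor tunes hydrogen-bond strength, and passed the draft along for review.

The geometries are useful, but neither column establishes strength. In this dimer, the contact length can plateau while the field polarizes the donor and deepens the binding. The force constant tells us how sharply the well curves at its bottom, which need not follow its depth.

The main figure should show the binding energy. At each setting, optimize a single molecule between the same sheets with its dipole aligned, and calculate D = 2E_monomer − E_dimer. Remove the sheets' own Coulomb energy from every total first. Keep the sheets charged for the monomer, or its stabilization by the field will be credited to the hydrogen bond. The caption should say that D includes the cost of deforming and reorienting the partners.

For support, add the donor stretch's change from zero field, alongside that of a lone molecule. Expect an increasing red shift to accompany increasing D above roughly 0.5 V/Å. Around that field, a red shift can appear with little or no gain in binding, so let the energy decide. The threshold is only coarsely known, and extra settings nearby would help locate it.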